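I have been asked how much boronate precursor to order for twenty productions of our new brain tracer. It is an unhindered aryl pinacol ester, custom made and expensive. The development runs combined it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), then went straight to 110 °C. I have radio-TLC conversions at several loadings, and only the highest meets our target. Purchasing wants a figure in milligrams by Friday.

My order depends on that loading curve, and the curve depends on the order of addition. Mixing everything at once can cost about half the conversion at low loading, so I could end up buying far too much. Copper should meet fluoride before it meets boronate.

I will dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, dissolve it in 200 µL n-butanol, and add 7 µmol copper complex in 100 µL DMA. That stirs for 5 minutes at room temperature. Only then will I add 7 µmol boronate in 300 µL DMA, heat at 110 °C for 10 minutes, cool, and quench with 1 mL water.

Evidence for the benefit is thin, so I need replicates with and without the stir on our compound. If it holds, I will rebuild the curve with the stir included, lowering boronate and copper together while conversion stays above target.

The order in milligrams is then 20 × lowest passing loading in µmol × molecular weight / 1000, plus a reserve for failed runs.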